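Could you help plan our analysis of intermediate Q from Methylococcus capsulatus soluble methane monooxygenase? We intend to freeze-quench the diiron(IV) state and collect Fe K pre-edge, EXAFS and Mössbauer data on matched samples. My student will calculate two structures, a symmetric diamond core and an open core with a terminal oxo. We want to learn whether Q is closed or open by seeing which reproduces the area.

Give your student more candidates, above all an asymmetric closed core with a terminal hydroxide. Its calculated area is about four times the symmetric core's, within the open range, so your two-way comparison could reject closed cores prematurely. That factor rests on one high-spin model, which is excluded for this enzyme, but it takes other data to exclude it.

Build all candidates in the protein, varying bridges and terminal protonation. Calculate their pre-edges by TD-DFT with a single calibration against known complexes, allowing at least 10% error in area. A clear mismatch counts against that model alone.

Next, compare Fe–Fe distances with EXAFS. Expect closed models near 2.8–3.0 Å and open ones from 3.2 Å upward, with possible errors of about 0.2 Å. Simulate each Mössbauer spectrum from both calculated isomer shifts and your measured quadrupole splitting. One narrow doublet argues against asymmetric closed cores, but check its position too.

Favor an open Q if an intense pre-edge, a long distance and similar irons all agree.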